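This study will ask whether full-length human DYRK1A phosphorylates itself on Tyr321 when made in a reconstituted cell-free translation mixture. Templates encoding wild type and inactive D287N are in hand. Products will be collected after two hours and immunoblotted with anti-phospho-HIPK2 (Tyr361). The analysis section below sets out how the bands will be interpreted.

A third template, encoding Y321F, will be translated in the same mixture, and equal amounts of the three products will share one membrane.

The addition is needed because the antibody still reacts with truncated rat DYRK1A from E. coli when phenylalanine, which takes no phosphate, replaces Tyr321. The same behavior is not established for full-length or cell-free protein, so specificity will be checked in our material. D287N cannot provide that check, as it lacks autophosphorylation at intended and unintended sites alike.

Three rules will govern interpretation.

1. A Y321F band above the D287N background will classify the antibody as not site-specific here. We will calculate no wild-type-minus-mutant value, because the substitution might itself shift phosphate onto other residues.
2. An absent Y321F band will support a Tyr321 assignment only if that product demonstrably autophosphorylates at other positions. Weakened catalysis could otherwise account for the loss.
3. Unless the second rule is satisfied, we will describe a band seen with wild type and not with D287N as "tyrosine autophosphorylation".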